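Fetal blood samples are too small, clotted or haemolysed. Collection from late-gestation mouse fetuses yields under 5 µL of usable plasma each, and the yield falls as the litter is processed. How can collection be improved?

The falling yield suggests that fetuses are cooling and losing circulation while they wait.

1. Keep the dam under terminal isoflurane on a 37°C pad, if your protocol allows, and deliver one fetus at a time.
2. Blot it dry, because amniotic fluid dilutes blood and promotes clotting.
3. Decapitate with sharp scissors and immediately touch a heparinised capillary to the neck. Avoid squeezing or suction, which causes haemolysis.
4. Have a colleague spin samples promptly in narrow tubes at 2,000 g for 5 to 10 minutes, recording each collection time.

At E18.5, aim for 20 to 40 µL of blood, nearly half of it plasma. If you still fall short, validate a whole-blood assay, use fetal homogenate, or pool within litter and genotype.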